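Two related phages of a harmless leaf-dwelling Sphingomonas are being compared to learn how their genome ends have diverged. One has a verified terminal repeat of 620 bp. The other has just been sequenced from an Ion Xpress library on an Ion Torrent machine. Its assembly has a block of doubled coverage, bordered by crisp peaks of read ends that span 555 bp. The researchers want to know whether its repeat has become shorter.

Let the true repeat run from L to R, giving a length of R − L + 1. Every virion carries two copies, which assemble as one and double the coverage. Internal breaks are scattered, whereas molecular ends recur and create peaks.

Now suppose that the library misses a bases at the left tip and b at the right. The peaks move to L + a and R − b. Only the internal copy covers each missing stretch, so the coverage steps move to those same positions. Their agreement therefore says nothing about a or b, and replicates can share the losses.

It follows that the true length is 555 + a + b, making 555 bp a likely minimum between approximate ends. One loss can be zero while the other is around 75 bp, enough to explain this apparent shortening. That magnitude is poorly established, so both unknowns need measuring.

Sanger-sequence unfragmented virion DNA with outward primers 150–250 bp inside each peak. One template copy ends while the other continues, so the signal halves at an untemplated A. The bases just before those added As give L and R. Only then compare the two repeats.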